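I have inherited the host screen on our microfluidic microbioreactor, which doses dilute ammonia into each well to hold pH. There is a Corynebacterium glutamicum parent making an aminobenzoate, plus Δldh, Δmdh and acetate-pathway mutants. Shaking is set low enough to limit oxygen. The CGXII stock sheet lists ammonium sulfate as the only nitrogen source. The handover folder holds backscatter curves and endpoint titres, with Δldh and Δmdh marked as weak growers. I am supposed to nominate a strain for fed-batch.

My first thought is that Δldh has lost a route to NAD+ and should go. But are these wells really getting the same medium? Ammonia arrives only when acid forms, so that strain gets much less. Our stock also omits urea. That combination can halve Δldh growth, and putting urea back can bring it close to the parent's. I could be discarding my best producer.

So the plate that matters most has parent and mutants, replicated, with and without 5 g/L filter-sterilised urea. The ammonium sulfate stays. If I can fit only one mutant condition, it gets urea. I need an acid channel for any early pH rise.

I will fix shaking, gas flow and fill volume, since zero dissolved oxygen can hide quite different supplies. I should also try several oxygen levels in separate runs for this product.

I will export ammonia volumes and measure residual ammonium, organic acids and amino acids. Dosed nitrogen in g/L should be about 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Even ample ammonium won't settle things, because urea's CO2 might support NAD+ regeneration through succinate.

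For the shortlist, I will calibrate backscatter to dry weight and divide titre by biomass at one common time. A tiny denominator flatters a strain, so absolute titre goes in the next column. If Δmdh makes almost nothing, I won't try to save it.

I am looking for growth and glucose uptake near the parent's, with the product advantage intact. I will remeasure by-products, as succinate and acetate may climb. Then candidate and parent go into fed-batch in the same restoring medium, and I choose on titre, yield and volumetric productivity. The lead will probably shrink.

Support for this rescue is slim, covering only Δldh, one background and one product, and the dose is unoptimised. If it works here, separate equivalent additions of ammonium and bicarbonate should help me see why.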